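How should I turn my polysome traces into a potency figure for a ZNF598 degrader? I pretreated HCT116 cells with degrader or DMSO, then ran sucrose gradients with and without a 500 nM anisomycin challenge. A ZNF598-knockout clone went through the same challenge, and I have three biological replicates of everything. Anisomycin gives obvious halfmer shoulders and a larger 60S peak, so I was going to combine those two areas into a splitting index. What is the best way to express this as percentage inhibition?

Take halfmers out of the index, and add polysomes and 80S alongside 60S.

Splitting can leave a 40S subunit behind, but anisomycin also generates halfmers in cells that have no ZNF598. If an unchanging halfmer signal made up half your index, a perfect degrader would appear only about 50% effective. Scaling the halfmer term to your knockout will not rescue it, because you would be dividing by a difference close to zero.

What ZNF598 loss suppresses is the movement of material from polysomes into both 60S and 80S. A simple splitting model would not predict the 80S rise, but it belongs in the score. Under anisomycin, an effective degrader should leave polysomes higher, and 60S and 80S lower, than DMSO does.

1. Integrate polysomes, 60S and 80S as fractions of total ribosomal absorbance. Separate the shoulders by a consistent rule and report them on their own.
2. For each region and condition, calculate Δ as the anisomycin fraction minus the matched unstressed fraction.
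3. Calculate inhibition as 100 × (ΔDMSO − Δdegrader)/(ΔDMSO − Δknockout). Use the measured knockout change, which need not be zero.
4. Average the regions in which DMSO and knockout differ by clearly more than replicate noise. If none qualifies, run a time course to find better separation.
5. Take error bars from biological replicates. The three regions describe one redistribution, so they should agree but are not independent observations.

Look at your unstressed traces too, because reduced ribosome loading could imitate inhibition. If the degrader shifts them, assess elongation by harringtonine runoff with puromycin labelling. Also give the degrader to the knockout, where an on-target effect should disappear.

The supporting evidence is limited to gene deletion in one neuroblastoma line. Confirm these directions in your HCT116 controls, and do not read percentage inhibition as percentage of protein degraded.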